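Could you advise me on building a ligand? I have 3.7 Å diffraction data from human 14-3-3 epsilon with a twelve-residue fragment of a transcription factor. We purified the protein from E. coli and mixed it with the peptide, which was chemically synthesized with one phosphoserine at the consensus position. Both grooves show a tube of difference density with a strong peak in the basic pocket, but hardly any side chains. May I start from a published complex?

Yes, go ahead. The identity of the bound residue becomes doubtful when a peptide is fused to 14-3-3 and phosphorylated by a co-expressed kinase, because a linker serine may gain a phosphate and bind backwards. Your peptide was synthesized with one defined phosphoserine, so no linker site can compete.

Superpose a known complex, place your phosphoserine in the pocket, and build outward in the usual direction. Refine with tight restraints, check an omit map, and leave out residues that lack density. You need no tether measurements or redesigned constructs.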